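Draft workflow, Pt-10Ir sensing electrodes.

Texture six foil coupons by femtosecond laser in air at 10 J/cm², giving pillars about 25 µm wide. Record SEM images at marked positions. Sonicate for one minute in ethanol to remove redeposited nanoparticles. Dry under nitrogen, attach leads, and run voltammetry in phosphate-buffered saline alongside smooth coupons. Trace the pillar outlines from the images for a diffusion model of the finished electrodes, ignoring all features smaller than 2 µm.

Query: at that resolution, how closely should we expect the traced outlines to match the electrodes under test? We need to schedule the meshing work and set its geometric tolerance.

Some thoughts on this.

The outlines are recorded before sonication, while the voltammetry uses whatever survives it. They will match only if the intervening steps change nothing larger than 2 µm. Ethanol and nitrogen will not reshape Pt-10Ir, leads can be attached away from the texture, and ordinary voltammetry in saline dissolves far too little metal to matter. SEM resolution is also ample.

That leaves the question of what sonication carries off. If the pillars are solid metal with a thin dusting of particles, the change falls below the cutoff. However, 10 J/cm² is far above the ablation threshold, and air confines the plume and returns much of the ejected material to the surface. Over repeated pulses, that material can accumulate on raised features as thick shells, or even build mounds consisting largely of aggregated particles. Such a structure can look like a solid pillar from above, and a width of 25 µm says little about its interior.

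The nanoparticles targeted by the cleaning could therefore be part of the pillars themselves. A minute of cavitation could detach weakly bonded aggregates in large pieces, narrowing, shortening or removing pillars. Ignoring small features offers no protection against that, and the smooth coupons would not reveal it. The model would then describe a surface that had partly ended up in the ethanol.

Agreement within 2 µm should not be assumed. How firmly the deposit is fused depends on the scanning conditions, so a mismatch is a substantial risk rather than a certainty, with errors potentially ranging from several micrometers to whole pillars. Reimage the marked positions after sonication and drying, and trace those images. Schedule the meshing after that session, when a geometric tolerance of about 1 µm against the cleaned outlines would be reasonable.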